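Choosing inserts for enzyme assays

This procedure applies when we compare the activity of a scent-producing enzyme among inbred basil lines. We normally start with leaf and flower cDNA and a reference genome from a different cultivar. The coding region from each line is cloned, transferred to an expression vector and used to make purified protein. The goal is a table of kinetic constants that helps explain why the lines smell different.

1. Inspect the reference for repeated first exons, including far upstream. Such copies can give an inbred line two proteins, and different 5′ UTRs can make the rarer transcript dominate a PCR. You could then assay the minor enzyme alone.
2. **From the outset, amplify every line with two non-overlapping forward primers.** Put one near the start codon and one farther up the 5′ UTR, and pair each separately with the same 3′ UTR primer. Repeating a single pair only repeats its preference.
3. Clone all product sizes and read about twelve clones per primer and tissue. Keep the counts apart, because pooling hides disagreement.
4. **Resolve conflicts before building expression constructs.** If the majorities differ, or an alternative other than a splice variant recurs, sequence the locus and its upstream region to identify each transcript's source. Assay every confirmed protein.
5. Use 5′ RACE from a shared exon before calling either enzyme the main form, because it needs no gene-specific forward primer.

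How often primers reverse a majority is unknown, and their agreement cannot exclude a divergent copy.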